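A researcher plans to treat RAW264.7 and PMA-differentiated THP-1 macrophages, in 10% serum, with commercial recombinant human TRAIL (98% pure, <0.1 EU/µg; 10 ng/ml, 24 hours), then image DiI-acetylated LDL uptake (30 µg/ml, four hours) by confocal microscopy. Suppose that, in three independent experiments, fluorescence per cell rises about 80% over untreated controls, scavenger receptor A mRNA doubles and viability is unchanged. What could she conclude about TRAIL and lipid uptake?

Acetylated LDL enters macrophages through scavenger receptors, notably scavenger receptor A, and its DiI label accumulates in the cells. Fluorescence per cell after four hours is therefore a reasonable measure of uptake. The rise was seen across three independent experiments, and unchanged viability argues against TRAIL having simply killed the cells that take up least.

Recombinant proteins can carry endotoxin, which can itself promote lipid accumulation in macrophages, so the possible dose is worth calculating. TRAIL at 10 ng/ml is 0.01 µg/ml, and at less than 0.1 EU/µg it adds less than 0.001 EU/ml. That is roughly 0.1 pg/ml of lipopolysaccharide at most. Even sensitive macrophage responses generally need around ten picograms per millilitre or more, and lipid loading is usually induced with nanograms per millilitre. The contribution is thus about a hundredfold too low even for the sensitive responses, and it is not a credible explanation for an 80% increase.

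The doubling of scavenger receptor A mRNA fits the increased uptake and suggests a mechanism, although showing that this receptor is responsible would require blocking or depleting it.

She can conclude that 24 hours of TRAIL at 10 ng/ml increases acetylated LDL uptake by about 80% in these macrophage models, without loss of viability, and that it raises scavenger receptor A expression at the mRNA level, which may well account for the extra uptake.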